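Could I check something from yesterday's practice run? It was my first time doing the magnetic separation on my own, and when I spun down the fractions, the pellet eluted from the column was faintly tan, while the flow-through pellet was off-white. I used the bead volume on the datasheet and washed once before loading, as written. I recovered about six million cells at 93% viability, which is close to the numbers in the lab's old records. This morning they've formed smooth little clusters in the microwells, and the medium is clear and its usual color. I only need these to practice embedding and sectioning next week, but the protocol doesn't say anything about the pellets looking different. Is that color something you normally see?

Yes, a faint tan color is normal. The magnetic beads contain iron oxide and stay on the labeled cells, so the eluted pellet often looks tan or light brown, while the mostly unlabeled flow-through stays off-white. With your usual yield, 93% viability and smooth clusters, this sounds like a good first run. The beads won't interfere with embedding or sectioning, so just keep feeding as usual.

For next week:

- Change the medium slowly against the wall of the well, since clusters easily hop out of microwells and fuse.
- Collect them with wide-bore tips rinsed in BSA solution so they don't stick.
- Gather them into a small drop of low-melting agarose after fixation, so each section catches several. A little tissue marking dye makes them easier to find.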